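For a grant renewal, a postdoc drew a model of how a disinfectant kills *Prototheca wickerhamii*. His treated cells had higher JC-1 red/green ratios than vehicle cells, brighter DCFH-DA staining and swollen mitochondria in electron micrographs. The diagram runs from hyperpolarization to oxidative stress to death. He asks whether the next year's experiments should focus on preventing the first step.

The first step has not been demonstrated, so it cannot yet justify a year of work. It rests entirely on JC-1, and in *P. wickerhamii* that ratio can climb with CCCP, an agent used to abolish potential. This behavior is documented too thinly to predict for his protocol.

The other observations do not close the gap. Oxidation and swelling make mitochondrial involvement plausible without showing which way the potential moved. A disinfectant may also permeabilize cells and change their staining, which he should assess with propidium iodide at the matching dose and time.

The deciding experiment puts vehicle, disinfectant and graded CCCP doses through one staining run, with no-dye blanks. For each replicate, he should calculate F = corrected red/green in the sample divided by corrected red/green in vehicle. Only a CCCP value clearly under 1 supports his reading, which then needs an independent, uncoupler-checked potential probe.

If CCCP leaves F unchanged or raises it, substituting "depolarization" would be equally unsupported. Meanwhile, the box should read "possible mitochondrial perturbation, direction undetermined."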